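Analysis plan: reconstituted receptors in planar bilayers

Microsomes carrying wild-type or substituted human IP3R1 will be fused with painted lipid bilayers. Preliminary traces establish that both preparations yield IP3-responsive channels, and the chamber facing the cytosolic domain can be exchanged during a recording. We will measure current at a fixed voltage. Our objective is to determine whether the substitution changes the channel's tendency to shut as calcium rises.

Bilayer data arise as an incorporated channel flickers between current levels, and the fraction of time spent open gives Po. With no cytosol present, the chamber solution sets free ATP and thereby tunes Ca2+ sensitivity. A Mg-free 5 mM solution saturates this regulation and can conceal impaired inhibition, even across IP3 doses.

The primary contrast will therefore be mutant versus wild-type Po at 100 µM Na-ATP, close to the EC50 of about 150 µM, with 1 µM IP3 and no Mg2+. Chelator-buffered Ca2+ will be set to 0.05, 0.2, 1, 10, 30, 100 and 300 µM, and higher if wild type remains active. Replication will favor the descending limb. A secondary series will use 5 mM ATP, with free Ca2+ recalculated and measured for both series.

Each limb will be fitted independently to Po = A2 + (A1 − A2)/(1 + ([Ca2+]/K)^p), with asymptotes A1 and A2, midpoint K and slope p. We will infer selectively weakened inhibition if only the descending limb is raised and this persists at 10 µM IP3. Because the supporting evidence is narrow and comes from patches, we will check the ATP EC50 in our bilayers.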